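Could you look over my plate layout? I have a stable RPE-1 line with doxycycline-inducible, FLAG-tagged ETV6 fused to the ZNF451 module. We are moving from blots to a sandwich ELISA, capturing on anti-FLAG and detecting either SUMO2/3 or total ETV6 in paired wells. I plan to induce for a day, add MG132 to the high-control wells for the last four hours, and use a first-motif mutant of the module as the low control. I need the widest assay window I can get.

The MG132 in your high controls stands out, because it could push them down. Proteasome blockade holds SUMO2/3 on other cellular proteins, and the resulting shortage probably slows the module. That happens before lysis, so an ELISA inherits it just as a blot does. Your low control may also read high, since single-motif mutants can keep working in cells.

1. Make induced, otherwise untreated cells your high control.
2. Rebuild the low control with both SUMO-interacting motifs disabled.
3. Verify specificity with wells given 5 µM ML792 for four hours.
4. Lyse cold with 20 mM N-ethylmaleimide to preserve conjugates.
5. Subtract blanks and divide SUMO2/3 signal by total captured ETV6 signal, staying within the linear range.

The MG132 effect has little testing behind it, and not every lab sees it, so reserve a pilot strip for drug versus vehicle. Blot those lysates for free SUMO2/3 and check their pellets for lost conjugates. Unless the drug measurably lifts your signal, leave it off subsequent plates.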